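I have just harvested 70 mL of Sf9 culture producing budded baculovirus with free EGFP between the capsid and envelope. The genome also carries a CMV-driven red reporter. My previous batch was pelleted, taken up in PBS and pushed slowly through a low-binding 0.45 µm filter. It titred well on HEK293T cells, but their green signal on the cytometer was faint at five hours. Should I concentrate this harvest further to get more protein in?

First move your filtration earlier. Passing concentrate through a membrane can cripple EGFP transfer yet spare the red titre, and neither slow pressure nor low binding assures protection.

Clear this harvest at 4,000 × g for 10 minutes and filter it, still dilute, through 0.45 µm PVDF. Spin two sterile 35 mL tubes at 80,000 × g for 90 minutes. Gently take up each pellet in 1 mL of ice-cold sterile PBS and dispense aseptically, with no second filtration. Check sterility by culture, and judge success by five-hour green signal at matched, non-saturating transducing doses.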